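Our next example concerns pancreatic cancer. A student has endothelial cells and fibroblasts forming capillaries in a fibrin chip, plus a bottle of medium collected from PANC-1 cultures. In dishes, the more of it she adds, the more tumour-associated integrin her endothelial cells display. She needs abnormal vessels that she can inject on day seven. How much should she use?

She should use about one-third, beginning at 48 hours. Half or more boosts the marker but deforms vessels until flow becomes undependable. That boundary is approximate and comes from another cancer line, so she should also try less, and choose by whether dextran crosses her chips on day seven. Her default is to stop supplemental VEGF and FGF at 24 hours, the schedule that supports this dose. Because ordinary networks can perfuse with those factors retained, she should also pilot keeping them, testing each schedule with and without tumour medium.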